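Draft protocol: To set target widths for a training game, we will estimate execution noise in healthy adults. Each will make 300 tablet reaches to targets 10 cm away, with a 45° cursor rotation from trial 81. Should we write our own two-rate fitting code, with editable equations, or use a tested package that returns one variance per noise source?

Comments: The package settles part of the model before seeing any data. When such a choice is wrong, the adjustable quantities move to cover for it. In muscle MRI, fixing water's diffusivity too high yields fibres that are too thin, yet believable.

Here the choice is constant planning noise. During adaptation, the fast state's noise appears to grow with that state's magnitude. Omitting this understates planning variance and inflates execution variance, by roughly half, so your targets would be too wide. Write your own code.

1. Set fast planning variance to s² + κ²x_f², where x_f is the fast state, and fit each person by Kalman-filter likelihood.
2. Also fit constant noise, and execution noise that grows with the previous error. Expect small AIC differences.
3. Subtract each noise-free trajectory and compute residual lag-one autocovariance in 21-trial windows.
4. Compare the group average with each model's simulations before setting widths. A rise after rotation onset favours planning noise, and a dip favours execution noise.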